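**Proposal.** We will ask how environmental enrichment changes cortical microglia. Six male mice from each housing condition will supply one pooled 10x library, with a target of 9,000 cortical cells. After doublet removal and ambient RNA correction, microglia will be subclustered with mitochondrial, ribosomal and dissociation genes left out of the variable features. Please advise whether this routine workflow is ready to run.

**Review.** Unequal sex ratios are the familiar objection to pooling, but all your animals are male.

My concern is that nothing in the design distinguishes a treatment from the tube that carries it. A technical offset shared by thousands of observations looks highly consistent, although it arose only once. With one library per housing condition, a few offset genes could divide similar microglia, and you would credit enrichment with a larger effect than it has.

The exclusion list therefore needs amending first. Cmss1 and Cdk8 look like respectable markers, yet they can be elevated across cell types in a single mouse library, even when estimated contamination is low. The evidence is observational, but omitting them from PCA costs little. Add them, together with Gm42418 and Malat1, and check the symbols against your annotation.

Also add a screen before extracting microglia. Compare the two libraries separately in microglia, astrocytes, oligodendrocytes and the other major types, and list genes that move more than twofold the same way in all. Retain any that form a recognisable biological program, and drop the unrelated remainder from the variable features, leaving the counts intact. Report the clustering with and without these exclusions, and mark the same genes as suspect in your differential expression tables.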